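Dear student,

When does a bigger peak mean more product? Consider measuring unpackaged plasmid beside lipid nanoparticles by capillary electrophoresis. Under conditions that suit mRNA, stained particles and free plasmid arrive together, and the merged peak overstates free DNA. Any measurement along one axis can pool different things under the expected name. Now consider your plan.

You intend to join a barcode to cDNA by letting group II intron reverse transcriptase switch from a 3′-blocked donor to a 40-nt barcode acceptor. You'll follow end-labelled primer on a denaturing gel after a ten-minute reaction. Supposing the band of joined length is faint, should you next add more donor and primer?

That band is your merged peak, with barcode-free cDNA in place of the particles. The block doesn't stop the enzyme jumping to another donor's end or interior, and free primer can start directly at template ends. Your additions could feed both routes, so you might adopt a recipe that darkens the band without barcoding more cDNA.

Changing the electrophoresis rescues the plasmid assay, but a sizing gel can't reliably part strands of equal length. First run a no-acceptor lane and sequence the longer bands, amplifying without a barcode-specific primer. Credit only the share in which a properly primed, complete donor copy continues into barcode, and keep a recipe change only if that corrected yield rises.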